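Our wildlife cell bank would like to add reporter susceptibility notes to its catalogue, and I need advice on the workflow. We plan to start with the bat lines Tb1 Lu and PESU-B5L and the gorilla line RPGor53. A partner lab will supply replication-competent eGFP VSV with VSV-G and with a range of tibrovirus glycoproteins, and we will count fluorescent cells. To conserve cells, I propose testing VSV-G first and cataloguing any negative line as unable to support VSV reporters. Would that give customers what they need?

A catalogue written that way would wrongly rule out Tb1 Lu and RPGor53. Both resist VSV-G but admit the same core under other envelopes, so customers would be steered away from usable cells.

Grow enough of each line to test the entire envelope set, since a line that accepts one tibrovirus glycoprotein can refuse another. Infect at MOI 3 alongside a known susceptible line, leave some wells uninfected for background, and count at 24 and 72 hours.

List a line as supporting the reporter whenever any envelope produces strong signal. Give the percentage of fluorescent cells for each envelope, VSV-G included. Ratios to VSV-G would exaggerate infection in precisely the lines where it does badly.

Expect PESU-B5L to respond poorly throughout. The trace it gives with Sweetwater Branch virus G leaves the location of its block open, so its entry should read "unresolved". Describe all results as reporter infection, which does not demonstrate growth of the parent tibroviruses, and publish the full row of percentages for each line.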